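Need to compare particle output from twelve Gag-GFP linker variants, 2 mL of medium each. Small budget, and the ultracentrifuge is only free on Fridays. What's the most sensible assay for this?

Read GFP on a plate reader after pelleting the particles in a refrigerated microcentrifuge. Gag particles come down well enough at 20,000 g, so you can do all twelve on any day.

Harvest at 48 hours, clear at 2,000 g for 10 minutes and filter at 0.45 µm. Layer 1 mL over 200 µL of 20% sucrose and spin for two hours at 4°C, hinges outward so you can locate the invisible pellets. Resuspend in 100 µL PBS with 0.5% Triton X-100 and read in a black plate at about 485/520 nm. Lyse the cells in the same buffer and read the cleared lysates too.

Subtract mock backgrounds, correct for volumes and report both pellet signal and its share of pellet plus cell signal. That share separates better release from better expression or brightness. Run three independent transfections with your parent construct, free GFP and, ideally, a nonmyristoylated G2A mutant, and check linearity with a dilution series.

If the signal is strong, reading cleared medium directly is quicker, provided it is free of phenol red and agrees with the pellets. If it is weak, blot the pellets for GFP. One blot is worthwhile anyway, because linker cleavage can distort the ranking. Save a Friday for checking the best two or three on a gradient.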